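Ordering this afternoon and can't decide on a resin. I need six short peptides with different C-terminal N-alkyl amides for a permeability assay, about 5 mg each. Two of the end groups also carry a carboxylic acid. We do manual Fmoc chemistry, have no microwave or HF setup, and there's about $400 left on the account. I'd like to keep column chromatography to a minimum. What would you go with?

I'd order 1 to 2 g of FMPB aminomethyl polystyrene, an aldehyde resin, at roughly 0.5 to 1 mmol/g. You attach each end group as a primary amine, build the peptide, and release the N-alkyl amide with TFA, so one resin covers all six. At 100 mg per peptide, a gram leaves room for repeats and should fit your budget, though check the total with amines and shipping.

Add sodium cyanoborohydride to the order, and buy the two acid-bearing amines as tert-butyl esters, which deprotect during cleavage. Their hydrochloride salts are fine.

Load overnight with ten equivalents each of amine and reductant in DMF containing 1% acetic acid, in a hood because HCN can form. Double couple the first residue with HATU and DIPEA, checking with chloranil because the Kaiser test is unreliable for secondary amines. Cap and measure the Fmoc loading before continuing.

Cleave for two hours in TFA/triisopropylsilane/water (95:2.5:2.5). Short alkylated peptides can dissolve in ether, so evaporate and use a C18 cartridge, which may be all the purification you need.

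Indole aldehyde resin is just as good a choice if it is cheaper or ships sooner. If neither is affordable, use 2-chlorotrityl resin and amidate the protected peptides in solution, accepting more workup and some risk of epimerization.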